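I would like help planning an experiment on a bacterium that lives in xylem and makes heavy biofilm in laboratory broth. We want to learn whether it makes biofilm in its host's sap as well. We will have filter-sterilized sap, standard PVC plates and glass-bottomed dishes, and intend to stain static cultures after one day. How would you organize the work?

Organize it so that a weak result gets a second test, because bare labware can give little biofilm in sap even from a capable organism.

1. Measure growth and biofilm in sap and broth on untreated wells. If sap gives ample biofilm, you are finished.
2. Otherwise, set aside about a week to make carboxymethyl cellulose–dopamine. Cover glass with a 20 mg/mL aqueous solution, adding 20 µL of 1 M NaOH per mL. Leave it overnight at 37°C, rinse three times, and verify the layer with Calcofluor White.
3. Incubate sap cultures on coated and untreated glass side by side, with uninoculated sap on both to reveal any dye the surfaces hold.
4. Apply 1% crystal violet for 25 minutes, wash three times, and measure coverage across ten or more fields per condition. Deduct each surface's blank.

The gain is around sixfold for one Ralstonia strain in tomato sap. It isn't established for other bacteria, other saps or PVC, so let your own comparison decide. Keep the coating if net coverage improves, and turn to nutrients, incubation time and flow if it doesn't.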